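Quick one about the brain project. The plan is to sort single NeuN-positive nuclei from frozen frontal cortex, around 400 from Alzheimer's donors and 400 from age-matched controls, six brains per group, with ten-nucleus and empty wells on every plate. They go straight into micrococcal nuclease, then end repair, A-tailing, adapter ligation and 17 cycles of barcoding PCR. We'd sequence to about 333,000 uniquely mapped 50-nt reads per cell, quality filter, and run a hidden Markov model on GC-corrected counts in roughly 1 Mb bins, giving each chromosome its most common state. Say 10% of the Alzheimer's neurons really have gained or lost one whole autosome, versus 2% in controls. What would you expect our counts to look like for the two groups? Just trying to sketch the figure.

This method reads copy number from relative read depth, so scattered DNA losses average out across a chromosome. Your 333,000 reads give roughly 110 per bin, and even chromosome 21 has about 35 usable bins, totalling nearly 4,000 reads. A gain or loss shifts that by 50%, far beyond the counting noise of about 2%, with ample room for PCR unevenness. Sparse coverage shouldn't hide these events in cells that pass filtering.

I'd sketch about 40 of 400 aneuploid neurons for Alzheimer's and 8 of 400 for controls, give or take roughly 6 and 3, scaled down for filtering. Plot one dot per brain, scattered around 10% and 2%.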